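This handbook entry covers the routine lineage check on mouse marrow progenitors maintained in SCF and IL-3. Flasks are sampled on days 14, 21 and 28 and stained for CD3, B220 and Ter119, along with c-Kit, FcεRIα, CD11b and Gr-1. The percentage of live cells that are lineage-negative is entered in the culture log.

1. At each age, prepare the complete panel with lineage antibodies replaced by isotype controls of matching fluorochrome and concentration. Accumulating mast cells bind antibodies nonspecifically, which a fluorescence-minus-one tube cannot reveal.
2. Pretreat all tubes with heparin and Fc block, because Fc block alone may fail. Choose the lowest effective dose that leaves fresh marrow positives undimmed.
3. Gate above the isotype tube's dim population, so mast cells are not miscalled lineage-positive.
4. Verify that fresh marrow positives clear the gate, because this procedure rests on qualitative evidence.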